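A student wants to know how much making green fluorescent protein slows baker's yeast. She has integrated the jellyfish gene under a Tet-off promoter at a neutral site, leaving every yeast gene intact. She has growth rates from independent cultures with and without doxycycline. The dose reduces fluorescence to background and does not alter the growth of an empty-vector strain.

A comparison with and without repressor measures only the change from the untreated state, so any defect already present in that state goes unseen.

Question 1. When does that lead to a wrong conclusion?

It misleads when a regulatable promoter drives the only copy of a native gene and untreated cells stand in for wild type. Losing native control can impair function even with normal mRNA and growth. The phenotype must then be measured against the wild-type parent and an add-back carrying the gene's own promoter.

Question 2. Is this student in that position?

She is not. Her gene comes from a jellyfish, and no yeast gene has lost its promoter or an allele. There is no native function to have weakened and nothing for an add-back to restore.

Question 3. How should she analyze her data?

She should compare the two conditions directly. For each culture, she calculates the fractional cost as 1 minus the growth rate without doxycycline divided by the rate with it. She then reports the mean and its confidence interval as the cost at this expression level.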